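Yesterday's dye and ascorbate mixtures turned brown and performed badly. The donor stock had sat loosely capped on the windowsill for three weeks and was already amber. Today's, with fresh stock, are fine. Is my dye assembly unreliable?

Nothing here suggests that it is. The old ascorbate is almost certainly to blame: it oxidises in air, faster with warmth and light, and forms brown products. That leaves less donor, can shift the pH and screens the dye from the light. Recovery with fresh stock is just what you'd expect.

Discard the amber solution, mark yesterday's runs as compromised and repeat any you need. Make ascorbate on the day in degassed water, keep it capped and dark, and check the pH of the final mixture. If daily preparation is a nuisance, freeze single-use aliquots and reject any that have yellowed.

I'd only investigate the assembly if poor performance returns with fresh donor.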